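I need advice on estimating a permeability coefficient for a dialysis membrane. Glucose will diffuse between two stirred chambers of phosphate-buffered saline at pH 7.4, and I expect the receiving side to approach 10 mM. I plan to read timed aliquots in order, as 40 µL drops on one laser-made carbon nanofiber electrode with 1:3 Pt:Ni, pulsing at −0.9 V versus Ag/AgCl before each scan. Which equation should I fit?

With equal chamber volumes V, membrane area A and negligible sampling losses, fit ln(ΔC/ΔC₀) = −2PAt/V, where ΔC is the concentration difference across the membrane.

First protect the readings that feed that fit. Your electrode loses oxidation current with repeated scans despite the pulse. This happens at 10 mM and may differ at lower levels. Low late readings on the receiving side would mimic slow transport and pull P down.

After every scan, hold at −0.2 V for 60 s in the same drop, and then replace it. Choose that potential over 0 or +0.2 V, which preserve reuse less well.

Condition with five cycles in fresh buffer. For each unstirred drop, pulse for 20 s, immediately scan from 0 to +0.8 V and back at 50 mV/s, and hold. Dilute aliquots below 4 mM and calibrate |anodic current near +0.7 V / cathodic current near +0.5 V|, using anodic current alone for very dilute ones. Watch the raw currents too, as the ratio can mask losses.

Fit the dilution-corrected concentrations obtained this way, and take P = −slope × V/(2A).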